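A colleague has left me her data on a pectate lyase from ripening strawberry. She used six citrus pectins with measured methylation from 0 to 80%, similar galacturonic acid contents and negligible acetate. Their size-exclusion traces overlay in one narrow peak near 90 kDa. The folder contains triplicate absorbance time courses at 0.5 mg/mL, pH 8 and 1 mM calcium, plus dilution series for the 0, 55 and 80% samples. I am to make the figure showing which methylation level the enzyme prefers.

Can I read a plot of rate against methylation directly? That goes wrong when products differ in chain length, because many lyases work faster on shorter material, and a fragmented pectin can pass for one with ideal methylation. Here the traces coincide, so length cannot explain any difference in rate. The ordinary plot is appropriate, and I need neither a larger panel nor a size adjustment.

I will begin by taking the slope of the early, linear part of each time course. The buffer and substrate concentration were the same throughout, so those slopes are directly comparable. I will average the triplicates and calculate their spread, which gives me six points with error bars.

Those points go on a graph against her measured methylation values. Galacturonic acid content is similar and acetate is negligible, so neither needs a correction. I will look at the shape before drawing any line, since the highest activity could lie in the middle of the range.

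Then I will work up the three dilution series in the usual way, fitting v = Vmax·S/(Km + S) and tabulating Km and Vmax/Km. Any series that never approaches a plateau gets only its initial slope, Vmax/Km. Should the most concentrated samples slow down, I will consider thickening by calcium before interpreting the dip.

Next I will set those curves beside the six-point graph and check that they give the same order at 0.5 mg/mL. Methylation commonly affects Km more than Vmax, so the curves may converge or cross. If they do, my description will specify the concentrations over which the preference holds.

The legend will give the assay conditions and mention that all six substrates share a size profile near 90 kDa. Provided the graph and curves agree, I will report the fastest region as the enzyme's preferred methylation range and send her the figure.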